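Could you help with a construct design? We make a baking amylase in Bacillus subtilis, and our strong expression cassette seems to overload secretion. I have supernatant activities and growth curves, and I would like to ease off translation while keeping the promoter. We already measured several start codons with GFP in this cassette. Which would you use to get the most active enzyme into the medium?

I would find that out on the amylase itself. In E. coli, changing the coding region can reorder start codons and alter their strengths severalfold within one cassette, so your GFP ranking is an unsafe guide.

Use a primer with an equal base mixture at each start position, leaving the signal peptide otherwise intact. Prescreen a few hundred transformants on starch plates, then compare secreted activity and growth with your current strain. Sequence the best and confirm them in fresh constructs. This advice is extrapolated to Bacillus, so first check that one plate shows a useful spread of halos.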